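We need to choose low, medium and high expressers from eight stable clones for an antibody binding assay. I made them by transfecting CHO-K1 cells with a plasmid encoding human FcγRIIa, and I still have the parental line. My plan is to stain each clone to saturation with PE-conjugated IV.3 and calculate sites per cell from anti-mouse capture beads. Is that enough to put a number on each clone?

Yes, your plan is suitable. The usual concern with IV.3 is that saturating amounts can also bind human FcγRIIb. On cells that express both receptors, that inflates the count, and each tube needs unlabeled aglycosylated 2B6 beforehand. The extent is not consistent between labs, so check it on B cells if you later move to blood. Your host is a hamster line with no human FcγRIIb, and you introduced only FcγRIIa. Adding 2B6 would accomplish nothing.

Titrate IV.3 on your brightest clone and on the beads, because a dose that saturates one may not saturate the other. Stain the cells cold in azide buffer for about 20 minutes, wash, and acquire them with beads stained at the same concentration, keeping the instrument settings fixed. Include the parental line, which should sit near background.

Plot log bead capacity against log fluorescence and use the fitted line to convert each clone's signal. Subtract the converted value for cells without IV.3. Rank the clones by antibody-binding sites per cell, remembering that actual receptor numbers may be up to twice as high.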